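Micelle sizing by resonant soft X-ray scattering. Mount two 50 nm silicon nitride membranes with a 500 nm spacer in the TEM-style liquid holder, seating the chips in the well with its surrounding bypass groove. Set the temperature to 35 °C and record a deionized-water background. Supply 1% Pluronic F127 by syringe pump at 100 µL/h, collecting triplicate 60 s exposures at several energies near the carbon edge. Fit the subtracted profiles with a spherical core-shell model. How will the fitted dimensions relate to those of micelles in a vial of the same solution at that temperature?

The fitted dimensions should match those of micelles in the vial, within the uncertainty of the core-shell model. Expect a core radius of roughly 4 to 6 nm and an overall radius of roughly 10 to 12 nm.

At 35 °C, 1% F127 is well above its micellization temperature and far below the concentration needed for gelation, so it contains dilute, spherical micelles. The 500 nm gap is more than twenty micelle diameters wide, leaving most of them in a bulk-like environment.

Pumping past such a narrow gap raises the question of shear. To distort a micelle, the shear rate would have to approach the inverse of its relaxation time. That time is roughly a few microseconds, which puts the threshold around 100,000 per second or higher. Forcing the entire 100 µL/h between the membranes could reach that range, but the liquid has a much easier route through the bypass groove. Resistance in a slit scales with the inverse cube of its height, so a groove even tens of micrometres deep carries nearly all the flow. Shear at the window is consequently orders of magnitude too low to deform or rearrange the micelles.

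Changing the energy near the carbon edge alters the contrast between core, corona and water while the geometry stays fixed. Fit all energies together with shared radii, and report these as the solution dimensions at 35 °C.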